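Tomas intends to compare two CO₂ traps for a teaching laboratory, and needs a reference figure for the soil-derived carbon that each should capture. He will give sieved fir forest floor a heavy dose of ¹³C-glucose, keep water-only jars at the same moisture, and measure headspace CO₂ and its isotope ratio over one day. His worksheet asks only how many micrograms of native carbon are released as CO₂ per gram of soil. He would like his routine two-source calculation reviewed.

The plan is sound. Trouble arises with this design when someone reads native respiration as the rate of organic matter decomposition. In spruce organic soil, heavy glucose additions reduce that respiration during the first day even as gross nitrogen mineralisation climbs severalfold. Anyone asking about decomposition in fir material would be wise to look for the same split with a ¹⁵N tracer.

Tomas, however, needs only the native carbon that enters the air. Whether it comes from humus or from microbial reserves, it is unlabelled CO₂ available to his traps, and ammonium production cannot invalidate that total.

He should allow for the CO₂ present at closure, then multiply the respired carbon by (A_glucose − A_amended)/(A_glucose − A_control). These terms are the atom% ¹³C of the sugar, of CO₂ from the sugar jars and of CO₂ from the water jars. Dividing by soil mass gives the worksheet figure. In the water jars, all respired carbon counts as native.

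He can go ahead with the gas measurements alone and use the result as his reference.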